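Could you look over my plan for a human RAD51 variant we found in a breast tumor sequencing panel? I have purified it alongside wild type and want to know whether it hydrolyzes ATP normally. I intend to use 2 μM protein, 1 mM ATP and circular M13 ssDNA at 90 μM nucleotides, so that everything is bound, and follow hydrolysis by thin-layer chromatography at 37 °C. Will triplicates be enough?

Triplicates are fine, but change the DNA concentration. You have 45 nucleotides per protomer, and wild-type RAD51 activity peaks near 3 and then falls. A variant need not fall in proportion, so your design could hide a nearly twofold turnover defect.

First, titrate both proteins with 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, keeping protein at 2 μM and ATP at 1 mM. Plot the absolute rates, including those without DNA, and compare the peaks.

If the variant peaks at the same ratio but lower, and more DNA does not rescue it, weak binding is an unlikely cause. If it peaks at more DNA, suspect binding or assembly. In that case, recheck protein concentrations, measure binding independently and report both curves.

If the optimum is shared, probably near 6 μM nucleotides, hold DNA there and vary ATP from 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] equal to 2 μM. Call the variant's ATPase normal only if it matches wild type measured near its own peak.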